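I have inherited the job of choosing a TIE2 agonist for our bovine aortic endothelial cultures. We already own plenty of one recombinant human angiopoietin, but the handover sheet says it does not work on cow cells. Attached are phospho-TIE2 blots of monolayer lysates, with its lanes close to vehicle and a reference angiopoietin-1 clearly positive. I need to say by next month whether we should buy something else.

I can't blame the species yet. A weak ligand might switch on only the receptor at cell borders, and that small contribution would nearly vanish in a lysate. What I need is phosphorylation per unit of receptor at those borders.

I'll grow confluent coverslips and treat for an hour, titrating from around 300 ng/mL, alongside vehicle, angiopoietin-1 and angiopoietin-2. The last should show recruitment with little activation. After fixing, I'll stain nuclei, total TIE2 and the site corresponding to human phospho-Tyr992, keeping exposures fixed and unsaturated. With filenames coded and the phospho channel off, I'll trace several hundred random junctions per condition. Then I'll divide phospho by total signal, both corrected for background.

The evidence for this comes from a few ligands in human umbilical vein cells overexpressing TIE2, so I must check that my bovine staining disappears with knockdown.

If the ratio reliably beats vehicle over three or more independent experiments, our stock is a weak junctional agonist. I'll label it inactive here only if imaging is negative too, with working controls.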